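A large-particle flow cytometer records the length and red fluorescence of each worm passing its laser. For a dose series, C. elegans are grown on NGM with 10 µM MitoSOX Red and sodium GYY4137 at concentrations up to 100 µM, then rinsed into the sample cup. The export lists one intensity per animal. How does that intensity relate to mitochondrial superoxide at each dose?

Approximate the intensity as F = B + kDUS, where B is background, k is gain, D is working dye supplied, U is uptake, and S is superoxide-dependent oxidation. After background subtraction, the treated-to-vehicle ratio is the product of the ratios of D, U and S. It isolates S only if D and U match.

Shared plates can break that condition. Sodium GYY4137 at 100 µM can quench 10 µM MitoSOX, and as D approaches zero, F approaches B whatever S is. The evidence is sparse, so test your doses.

Removing the worms removes their biology. Compare seeded plates holding vehicle or donor, each with and without dye, then repeat in buffer with xanthine and xanthine oxidase. Compute R = (dye with donor − donor alone) / (dye with vehicle − vehicle alone). If R is reproducibly below one, co-exposure fails.

To equalize D, pilot treating without dye, washing three times in M9, and staining briefly on identical donor-free plates. Clear gut dye for an hour before cytometry. Check U by measuring membrane potential, and confirm S independently, because internalized donor might still interfere.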